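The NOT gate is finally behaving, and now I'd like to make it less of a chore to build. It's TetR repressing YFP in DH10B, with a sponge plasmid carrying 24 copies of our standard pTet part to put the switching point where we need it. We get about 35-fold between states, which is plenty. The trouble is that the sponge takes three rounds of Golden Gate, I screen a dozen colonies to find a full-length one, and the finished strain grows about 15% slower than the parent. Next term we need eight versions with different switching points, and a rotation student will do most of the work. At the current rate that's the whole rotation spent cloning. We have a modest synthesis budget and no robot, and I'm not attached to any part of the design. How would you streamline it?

I'd drop the sponge and set the switching point through TetR expression. Making less TetR does much the same job, without the repeats or the extra plasmid that may be slowing growth.

1. Design a degenerate tetR RBS with 20 to 30 variants spanning about 100-fold, mostly weaker than the current one.
2. Clone it in one Golden Gate reaction, using a dropout marker to reveal background colonies.
3. Screen about 90 colonies at zero, intermediate and full input alongside today's strain.
4. Run full curves on the best 16, then sequence and keep eight with good range and growth.

Allow about three weeks, and make the entry vector before the student arrives. If some switching points lose too much range or steepness, add a short synthesised array of bare tetOs with varied spacers to those versions. Bare operators generally soak up TetR better than those inside pTet, so copying your current 48 sites (two per promoter) could overshoot. Try 5, 10 and 20, and keep the shortest that works.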